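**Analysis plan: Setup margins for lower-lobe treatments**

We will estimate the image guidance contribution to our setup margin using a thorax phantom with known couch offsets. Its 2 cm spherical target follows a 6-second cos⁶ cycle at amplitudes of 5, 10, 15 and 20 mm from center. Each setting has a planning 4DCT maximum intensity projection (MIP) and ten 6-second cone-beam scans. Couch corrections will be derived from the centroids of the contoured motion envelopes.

Before calculating corrections, we will divide each fast-scan volume by its MIP volume. We expect agreement through 10 mm, then an abrupt fall to 40% or less from 15 mm, leaving about 1.2 times the static volume. Briefly visited positions reconstruct too faintly to contour, so the centroid shifts toward exhale and would masquerade as setup error.

Collapsed contours will be excluded from the margin calculation, and those settings reacquired with 60-second scans. Because evidence for this boundary covers only one scanner model and target size, every setting will be checked.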